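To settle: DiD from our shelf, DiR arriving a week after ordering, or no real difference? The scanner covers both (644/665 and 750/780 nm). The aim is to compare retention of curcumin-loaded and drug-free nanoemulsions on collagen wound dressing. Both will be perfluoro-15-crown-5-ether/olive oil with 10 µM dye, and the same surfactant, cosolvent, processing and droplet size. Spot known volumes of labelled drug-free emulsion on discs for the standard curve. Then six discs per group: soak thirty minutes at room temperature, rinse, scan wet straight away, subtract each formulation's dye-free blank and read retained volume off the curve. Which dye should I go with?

Curcumin absorbs mainly in the blue and emits in the green, well away from either dye. Collagen background should be modest at 644 nm, and the dye-free blanks remove it along with any direct curcumin signal. DiR's better tissue penetration offers little on an isolated dressing disc.

Could the dyes report different things? Both are lipophilic and should stay with the olive oil and surfactant rather than the fluorocarbon. A thirty-minute soak and immediate wet scan leave little time for transfer or drying, and matched droplet size removes another source of difference.

But one standard curve is serving two formulations. Does a microlitre of loaded emulsion shine as brightly as a microlitre of drug-free emulsion? Equal dye concentration does not guarantee it. Curcumin and dye are crowded into the same small oil and interfacial volume, where curcumin could alter polarity, change dye aggregation or quench by contact. None of that requires spectral overlap.

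Would the blanks catch it? They contain no dye, so they cannot reveal a change in its brightness. If curcumin dimmed the label by a fifth, identical retention would read as twenty percent lower in the loaded group, consistently across all six discs. I cannot tell from the recipe whether such an effect occurs, but it would look exactly like the result you are seeking.

Waiting for DiR would not settle this. It is a closely related cyanine occupying the same environment, and although it might respond differently, its brightness would still be an assumption. Calibrating each formulation removes that assumption for the price of a few discs.

Use the DiD on your shelf, and spot a second standard curve with the labelled curcumin emulsion, scanned wet in the same session. Read each group against its own curve, which remains valid even if the slopes differ. Order DiR only if the loaded standards prove too dim to resolve the volumes you need.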